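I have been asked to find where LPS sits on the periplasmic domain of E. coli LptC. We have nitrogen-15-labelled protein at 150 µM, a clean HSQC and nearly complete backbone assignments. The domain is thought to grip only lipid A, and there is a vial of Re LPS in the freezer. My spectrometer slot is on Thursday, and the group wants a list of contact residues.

I'll start with smooth LPS instead, because its O-antigen helps disperse lipid A in water. Poorly soluble rough material like Re can leave a real binder looking inactive, even in detergent. I'll titrate without detergent from 0.1 towards 0.8 mg/mL, expecting small shifts and no saturation. Before each addition, I'll divide peak intensities by their LPS-free values, since whole domains can fade at 0.2–0.5 mg/mL, probably by binding micelles. If intensities hold, I'll continue and map the shifted residues. The evidence for this is narrow, so I'll check that they cluster.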